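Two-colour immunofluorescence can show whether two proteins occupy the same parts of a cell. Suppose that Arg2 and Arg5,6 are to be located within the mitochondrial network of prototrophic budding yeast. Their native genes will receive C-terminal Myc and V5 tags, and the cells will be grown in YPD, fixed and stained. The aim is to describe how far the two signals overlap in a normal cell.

First establish that the strain can still supply its own arginine. Testing the tags one at a time will not settle this. There is a yeast background in which either protein can be tagged with no visible effect on growth, yet tagging both produces an arginine auxotroph. YPD conceals the defect, so images of such cells could pass for wild type.

1. Collect two independently made, verified double-tagged isolates, each single-tagged strain and the untagged parent.
2. Wash the cells to remove carried-over nutrients, and resuspend at OD600 0.5.
3. Spot 3 μL of a tenfold dilution series on minimal plates with and without 1 mM arginine.
4. Compare each isolate with the three controls.

Every genotype to be imaged needs its own set, since a deletion can change which tags are compatible.

If both isolates grow like the controls, go on to two-colour staining. If either lags without arginine, postpone the overlap measurement and locate each protein in its single-tagged strain against a mitochondrial marker.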